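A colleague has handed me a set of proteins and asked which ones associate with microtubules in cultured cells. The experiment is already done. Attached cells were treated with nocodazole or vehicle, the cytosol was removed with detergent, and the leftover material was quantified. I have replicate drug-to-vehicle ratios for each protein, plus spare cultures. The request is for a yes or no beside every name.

My first instinct is to write yes for anything that drops and no for the rest. But that assumes only microtubules changed. The cells were alive during treatment, free to move proteins around, and their nuclei ended up in the sample.

Dynein shows how badly that could go. It is a microtubule motor, yet it can climb in these residues, with dynactin, BICD2 and LIS1, while tubulin plunges. They seem to settle on the nuclear envelope, where extraction leaves them. Each ratio is a balance of arrivals and departures.

So I'll first make sure tubulin and EML4 or MAP4 went down, and that nobody scaled the data to dynein. Then I'll mark decreases as probable association, increases as possible relocation, and flat values as undecided. Partners climbing together would strengthen the relocation reading.

The spare cultures go to microscopy, with and without drug, both intact and extracted. I'll look at nuclear rims first for the climbers, as I can't assume every line does this. These ratios alone won't justify a single no.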